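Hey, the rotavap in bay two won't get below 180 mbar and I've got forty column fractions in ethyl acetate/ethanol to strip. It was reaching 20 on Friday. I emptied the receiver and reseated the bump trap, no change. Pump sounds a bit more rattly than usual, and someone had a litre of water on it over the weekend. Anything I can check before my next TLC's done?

My bet is water in the pump heads, given the weekend job and the rattle. Assuming it's a diaphragm pump, empty its catchpots, disconnect the inlet hose and let it pull air for five to ten minutes, with the gas ballast open if it has one and the exhaust going to the hood. You can leave that running while you do your TLC.

Then connect the pump straight to the gauge, with the ballast closed and the rotavap isolated:

- If it reaches about 20 mbar or better, reconnect and try an empty flask. If that pulls down too, you're fixed.
- If it's fine alone but poor on the rotavap, you have a leak. Check the vent and feed stopcock, then the hoses and the rotary seal. Pressure that changes with rotation points to the seal.
- If it's still poor alone, give it another twenty minutes on air. No improvement suggests a fouled valve or torn diaphragm, so borrow a pump and get this one serviced.

Meanwhile, 180 mbar will strip your fractions with the bath at 50 to 55 °C, if your compound tolerates it, though ethanol-rich ones will be slow. Stop if the rattle worsens. Pool them by TLC first, and run the pump on air for a few minutes afterwards to dry it.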